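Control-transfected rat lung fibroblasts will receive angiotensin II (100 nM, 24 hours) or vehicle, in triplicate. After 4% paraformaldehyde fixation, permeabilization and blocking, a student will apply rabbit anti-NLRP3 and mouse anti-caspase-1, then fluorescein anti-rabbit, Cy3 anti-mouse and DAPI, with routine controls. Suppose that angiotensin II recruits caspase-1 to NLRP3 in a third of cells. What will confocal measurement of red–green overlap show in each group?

Red–green overlap will be higher after angiotensin II. Roughly a third of treated cells should show yellow cytoplasmic puncta or patches, often near the nucleus, while the remainder resemble the vehicle group. Vehicle cells should show mostly diffuse staining, with low baseline overlap and few shared puncta.

Fluorescein marks NLRP3 in green and Cy3 marks caspase-1 in red. Because the primaries come from different species, each secondary reports its own protein. Recruitment concentrates both proteins within distances smaller than the microscope can resolve, so their signals rise together in the same pixels. Some overlap remains without recruitment because both occupy the cytoplasm.

One might wonder whether sticky secondaries or autofluorescence could mimic this. To explain the difference, that background would have to be bright in both channels and appear selectively in treated cells. Both groups are fixed, blocked and stained alike, background in paraformaldehyde-fixed cultured cells is usually faint, and routine unstained and secondary-only controls reveal its level. It may lift the baseline slightly, but it should not create or hide bright shared puncta in a third of the cells.

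With identical imaging settings, Pearson's coefficient measured per cell will show a distinct high-overlap subset in the treated group. The group mean will rise more modestly because two thirds of the cells do not respond. The student should therefore report the percentage of cells with shared puncta alongside the mean coefficient, comparing the three replicates per group.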